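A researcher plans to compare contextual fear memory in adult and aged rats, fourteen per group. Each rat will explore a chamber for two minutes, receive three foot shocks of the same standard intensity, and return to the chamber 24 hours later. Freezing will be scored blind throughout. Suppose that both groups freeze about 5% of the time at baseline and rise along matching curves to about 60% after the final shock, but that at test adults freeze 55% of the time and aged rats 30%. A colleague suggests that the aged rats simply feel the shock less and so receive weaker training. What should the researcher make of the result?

Let's put the numbers side by side. Both groups start at 5% and reach 60%, so training adds about 55 points in each. A day later, adults are 50 points above baseline and aged rats are 25 above. Adults therefore retain roughly 90% of their gain, and aged rats roughly 45%.

The colleague's idea is reasonable in principle, because age can alter skin, body weight and sensory function. But how much weaker would the shock have to feel? It would need to halve the conditioned response. Freezing during training is itself sensitive to shock intensity, so a difference that large should give us a slower rise or a lower endpoint. We see neither.

Could saturation be hiding the difference? If both groups had jumped to 90 or 100% after one shock, equal freezing would tell us little. Here they climb together to 60%, with room to go higher. Even if 60% were a plateau for this procedure, the earlier points on the curves would expose weaker training. A subtle sensory difference remains possible, but it is a poor explanation for a 25-point gap that appears only the next day.

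We might also ask whether aged rats express freezing differently, perhaps sitting still more or being unable to sustain the posture. Their 5% baseline argues against general immobility inflating their training scores, and their 60% after shock shows that they can freeze at twice their test level.

The researcher should read this as impaired 24-hour contextual fear memory in aged rats, with comparable immediate responses to training. Reduced shock sensitivity is unlikely to account for it, and there is no reason to raise the shock for the aged group. The experiment does not distinguish a less durable context representation from poorer consolidation or retrieval, but the memory deficit stands.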